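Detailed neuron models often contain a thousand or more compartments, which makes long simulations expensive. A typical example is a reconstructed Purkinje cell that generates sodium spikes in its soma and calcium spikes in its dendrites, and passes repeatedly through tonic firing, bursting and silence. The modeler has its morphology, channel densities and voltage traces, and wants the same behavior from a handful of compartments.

The small model must preserve the separation between the two spike generators. Merging branches shortens the tree, and correcting membrane area leaves it short. A Purkinje model can then lose tonic firing, whereas a neocortical pyramidal model can lose bursting. Extra dendritic load is no substitute for distance.

Leave the soma intact and merge the branches into three successive cylinders, each with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ. Join them to the soma through a long, thin cylinder carrying the dendritic channels, initially 400 µm long and 3 µm across. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C, the ratio of original to reduced dendritic area.

The decisive step is tuning this coupler's length at your own axial resistivity, updating C, until every original firing mode appears. Lengthen it if the Purkinje model bursts immediately. If bursting disappears, search in both directions, since either extreme can abolish it. The method has only narrow, qualitative support, so compare both somatic and dendritic voltages with the full model.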